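A clean sand drainage layer beneath contaminated soil can hold back the surface-active compound that a lysimeter is meant to measure. When topsoil leachate drains through 30 cm of unsaturated 1–2.5 mm quartz sand, the sand retains the fluorinated surfactant PFOS. The main breakthrough takes months to begin and then builds for over a year, even at about 3 mm of drainage a day. In faster, saturated columns with thinner beds, breakthrough is immediate. Treating a drained bed as inert can therefore seriously understate release from the soil. The likely reason for the delay is that PFOS collects at air-water interfaces in the drained sand, although sorption to grains or washed-in soil matter may also contribute.

1. Before building, compare the bed's possible delay with the total drainage you expect. For a thick bed of coarse sand at about 20% saturation, modelling suggests a mean PFOS delay of roughly 60 mm of drainage per centimetre, with the rise beginning much earlier. This is a rough guide that may overestimate retention, but it implies that even a few centimetres could matter in a short, rain-fed study.

2. Drip the same PFOS solution, as dilute as your leachate, through two small outlet assemblies, one with your planned bed and one without, at your real unsaturated flow per unit area. The bed matters if its extra lag, measured as cumulative drainage, is a sizeable share of your expected total.

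3. If it matters, first try thinning or omitting the bed. The benefit isn't established, so do this on a small scale with your soil. The sand also acts as a filter, and changing it could let PFOS-bearing fines into the leachate or alter soil wetness.

4. If you keep the bed, a workable approach is to model its retention explicitly and run long enough to see the main breakthrough. After saturated packing and abrupt draining, a small early pulse comes first, so do not take its decline as the end of leaching.

5. Afterwards, measure the PFOS left in the bed and include it in the mass balance with soil and leachate. This accounts for the stored PFOS whatever holds it there.

The delay is known for PFOS in a thick, steadily irrigated sand bed. Its size in thin beds, in gravel or under intermittent rain isn't established. The related compound PFOA is delayed much less, and the usual sand layer is reasonable in fast, saturated columns. For PFOS in a bed that drains, assume by default that the bed stores part of what the soil releases, plan to extract it, and do not read low early leachate concentrations as low release from the soil.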